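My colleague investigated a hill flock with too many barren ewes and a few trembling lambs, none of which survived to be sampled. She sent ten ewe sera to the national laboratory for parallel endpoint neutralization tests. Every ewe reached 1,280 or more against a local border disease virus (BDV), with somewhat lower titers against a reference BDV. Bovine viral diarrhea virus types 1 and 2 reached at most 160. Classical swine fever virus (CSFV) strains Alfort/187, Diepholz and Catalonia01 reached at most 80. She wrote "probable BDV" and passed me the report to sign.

Diepholz and Catalonia01 are genotype 2 CSFV strains, and the sera neutralized both poorly. That is what makes the low CSFV result informative.

A BDV diagnosis can mislead when CSFV is represented only by genotype 1, for instance by Alfort/187 alone. Ewes that have met a CSFV-related ovine pestivirus may then react best with BDV, because the genotype 2 strains they would neutralize far more strongly were never offered. Here those strains were tested in the same run, so that gap does not exist.

I therefore checked her calculation in the normal way, using the top titer for each species. BDV is at least 1,280 in every animal, and its nearest rival is at most 160. The lead is thus eightfold or better, against a requirement of fourfold, and all ten ewes agree.

Her wording is appropriate, since serology identifies the closest virus on a panel and no sequence is available. I signed the report unchanged, with no request for further neutralization tests. The farm's veterinarian can proceed with the usual border disease control measures.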